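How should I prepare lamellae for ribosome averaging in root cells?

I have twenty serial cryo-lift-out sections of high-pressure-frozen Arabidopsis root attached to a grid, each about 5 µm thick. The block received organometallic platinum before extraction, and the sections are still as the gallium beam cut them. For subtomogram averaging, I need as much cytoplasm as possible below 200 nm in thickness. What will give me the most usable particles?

Best answer: Coat the section tops before polishing anything. Your usable area depends on avoiding curtaining, or thickness streaks, and slicing left those tops bare. Polishing through them, however gently, probably carves grooves that the later coating inherits.

Deposit organometallic platinum on the tops for about 20 seconds. Polish each leading face through this cap at 1 nA, with the grid perpendicular to the beam. Then coat the faces for about 60 seconds at the milling angle, and thin.

Results vary between labs, so check one lamella by cryo-TEM for unbroken platinum and even thickness.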